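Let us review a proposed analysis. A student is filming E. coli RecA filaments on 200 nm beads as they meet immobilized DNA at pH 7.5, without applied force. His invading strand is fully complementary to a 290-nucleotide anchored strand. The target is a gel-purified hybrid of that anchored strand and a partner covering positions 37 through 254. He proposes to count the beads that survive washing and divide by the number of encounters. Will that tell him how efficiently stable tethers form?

Yes, it will. With a short target on a surface, the thing to ask is whether it is paired all the way to its ends, since such targets hardly exchange in force-free bead assays at pH 7.5. But look at his coordinates. Positions 1 through 36 are unpaired, as are positions 255 through 290. He already has 36 nucleotides available to the invader at each end. He can keep his DNA and his buffer and carry on.

First, he goes through the movies and counts every encounter that outlasts free diffusion. For these beads, that means longer than 200 ms. Beads that eventually leave belong in this count too.

Second, he counts the tethers remaining after the wash and divides by that total, exactly as proposed. Something around a tenth to a fifth would be unsurprising, although that range has a narrow basis and his own repeats are the better guide. He should report it per encounter, since it does not say what share of the targets reacted.

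Third, he treats his controls identically. Omitting RecA, supplying heterologous DNA or replacing ATP with ADP should each leave only a few percent of encounters as stable tethers, or fewer.

Fourth, if he wants to call a tether a finished product, he compares its Brownian motion with that of a 290 bp duplex. He should expect to set aside about a third. He can confirm displacement in another chamber by attaching the bead to the outgoing strand and counting departures against controls.

Fifth, he works out how much more to film, dividing the number of products he wants by the number he obtains per field.

These counts will not tell him whether exchange can begin inside intact duplex, since it may start by annealing at the exposed ends. But he asked how often encounters give stable tethers, and his calculation answers that.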